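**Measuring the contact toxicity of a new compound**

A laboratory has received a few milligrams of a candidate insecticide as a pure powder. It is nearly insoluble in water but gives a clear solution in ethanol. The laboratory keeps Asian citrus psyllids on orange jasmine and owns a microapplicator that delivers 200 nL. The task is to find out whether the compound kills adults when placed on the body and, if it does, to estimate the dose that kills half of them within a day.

Put 0.01% Tween-80 in every dose and in the controls. A clear ethanol solution shows that the compound has dissolved, but says little about how much will enter the insect. Without a trace of nonionic surfactant, a lipophilic compound can seem over tenfold weaker, or wholly inactive. Better spreading and uptake on the waxy cuticle is the probable, though unconfirmed, explanation.

1. Bring 100 µL of Tween-80 to 10 mL with absolute ethanol. Dilute this 1% stock hundredfold in ethanol to make the vehicle.
2. Dissolve the powder in the vehicle. Concentration in mg/mL equals dose in ng divided by droplet volume in nL, so a 300 ng dose needs 1.5 mg/mL.
3. Dilute in the same vehicle to give 300, 100, 33, 11 and 3.7 ng per droplet. Recenter the series after a pilot.
4. Chill the adults and place 200 nL on each abdomen, treating about ten per dose in each of three cohorts. Give controls the complete vehicle.
5. Count deaths at 24 hours. Control mortality should be below 10%.
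6. Correct mortality as (T − C)/(1 − C), where T and C are the treated and control proportions dead. Fit the dose–response curve and report the LD50 together with the vehicle.

Before declaring the compound inactive, test matched doses with and without Tween-80, each against its own control. Killing that appears only with surfactant means that formulation was limiting. Only if both fail should you turn to other adjuvants or solvents, higher doses, synergists or injection.

The evidence for this effect covers few compounds, and 0.01% is a working level that has not been shown to be optimal. The paired test and its controls will show whether it helps your compound and whether your insects tolerate it.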